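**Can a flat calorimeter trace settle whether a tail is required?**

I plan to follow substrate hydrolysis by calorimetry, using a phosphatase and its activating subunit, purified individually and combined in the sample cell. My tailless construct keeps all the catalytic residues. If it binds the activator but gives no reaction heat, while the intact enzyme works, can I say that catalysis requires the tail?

**Best answer:** First co-express the tailless phosphatase with its activator and purify them together. The tailless ExoS catalytic domain, made in E. coli, binds 14-3-3β but is inactive after mixing and active after co-expression, although mixing works with its tail present. So neither of your controls excludes a false negative.

To learn whether your phosphatase does likewise, compare both preparations in the calorimeter, matching strain, induction, enzyme concentration and activator excess. Include a co-expressed, catalytically dead mutant. If only the co-expressed truncation with its active site intact gives reaction heat, call the tail nonessential in vitro.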